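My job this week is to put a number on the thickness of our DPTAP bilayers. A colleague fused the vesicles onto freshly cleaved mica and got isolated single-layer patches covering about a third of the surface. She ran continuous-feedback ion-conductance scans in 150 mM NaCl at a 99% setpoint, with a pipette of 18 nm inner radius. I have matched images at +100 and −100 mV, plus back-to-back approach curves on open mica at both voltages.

DPTAP is cationic and mica is negative, so the pipette rides at a different distance over each. Could I split the difference between the voltages? No, because that distance tops out near neutrality and falls whichever way the charge goes. An average would keep part of the error. Positive bias may be closer on mica, but I cannot assume it is exact.

A lipid-on-lipid step would settle this, but these patches are single layers, so I need the model.

First I will level, align and subtract the images. Multiplying h(−100) − h(+100) in nm by 5.8 gives me lipid charge minus mica charge in mC/m². Next I will run Poisson–Nernst–Planck approach curves for her pipette over ±50 mC/m² to tabulate the standoff d. Matching the measured standoff difference on open mica fixes its charge, and hence the lipid's. Then t = h − d(lipid) + d(mica).

I will list both raw heights and call t an estimate. The two corrected values will agree almost automatically, so my real check is atomic force microscopy at about 100 pN.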